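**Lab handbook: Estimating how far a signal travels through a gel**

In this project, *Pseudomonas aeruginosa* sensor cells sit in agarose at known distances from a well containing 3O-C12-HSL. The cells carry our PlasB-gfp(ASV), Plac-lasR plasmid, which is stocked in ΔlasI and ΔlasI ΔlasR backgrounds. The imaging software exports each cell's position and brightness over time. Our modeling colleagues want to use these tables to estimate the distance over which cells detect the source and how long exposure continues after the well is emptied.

Use the ΔlasI stock with chromosomal lasR intact, and calibrate its timing and dose response before estimating any distance or duration.

1. **Test receptor function.** Give each stock solvent or 1 µM signal for about six hours. Plac-lasR may provide no measurable activity, which would make the detection range appear to be zero. A fluorescent wild type cannot settle this because it makes its own receptor.
2. **Require proof before using the double mutant.** If it fails and you need that background, express lasR from a promoter validated in the host and retest it.
3. **Determine how fast GFP disappears.** Move induced cells to buffer lacking signal and nutrients, then fit F(t) = A·exp(−kt) + background. Calculate the half-life as ln(2)/k, and be prepared for about six hours. Cells may glow for half a day after signal removal, so lingering light does not establish continuing exposure.
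4. **Allow distant cells time to respond.** Start with uninduced exponential cultures and record for at least six hours after signal arrives. Set the endpoint using both dilute and concentrated standards. Low doses register later, so early images shrink the apparent range.
5. **Calibrate in the same gel.** Include a solvent blank and a logarithmic series from about 1 nM to at least 10 µM. Establish the plateau, then fill in around the half-maximal dose. Sensitivity varies too much to borrow a curve or treat 1 µM as maximal.
6. **Track growth at each dose and position.** At growth rate µ and constant production, the half-time to steady brightness is ln(2)/(k + µ). Uneven growth can therefore distort the map.
7. **Send the modelers both intensity and fraction ON.** The fraction saturates first and hides differences near the well. Include the decay and growth rates.

The receptor and lifetime cautions rest on limited evidence, and not every lab sees them. Repeat these checks whenever the strain, plasmid or conditions change.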